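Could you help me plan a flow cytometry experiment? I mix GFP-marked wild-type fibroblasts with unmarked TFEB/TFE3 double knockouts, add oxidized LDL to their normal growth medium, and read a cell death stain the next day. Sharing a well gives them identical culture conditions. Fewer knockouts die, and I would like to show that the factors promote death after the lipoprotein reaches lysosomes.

Start by finding out how much each population takes in, because sharing medium does not guarantee sharing load. Fed double knockouts can accumulate less dextran and no detectable extra cholesterol from liposomes. Your survivors may simply have received less. Results differ among labs, and LDL may behave differently, so test your cells.

1. Run a concentration and time series with tracer-labeled oxidized LDL and matched vehicle. Include early samples, before death or degradation distorts the signal.
2. Wash, remove surface-bound label, and measure vehicle-subtracted signal in each gate. Validate it against cargo per milligram of protein in sorted cells, and image lysosomal arrival. Run a brief pulse of dextran with a pH-insensitive dye alongside.
3. Use separate wells to give each genotype concentrations producing equal loads, holding duration fixed. Check vehicle toxicity, and keep your shared-well comparison.
4. Remeasure loads and fit death = genotype + load + genotype × load across their common range.

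Coinciding curves favor a delivery explanation, while lower knockout death at equal load supports your idea. If the ranges never meet, leave the question open and try loading before acute depletion.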